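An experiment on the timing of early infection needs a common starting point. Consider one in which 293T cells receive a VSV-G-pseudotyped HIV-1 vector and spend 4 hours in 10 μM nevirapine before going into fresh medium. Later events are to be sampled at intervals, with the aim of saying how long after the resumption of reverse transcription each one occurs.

Measure cDNA recovery before choosing time zero. Each observed delay equals the wait for synthesis to resume plus the interval you want. Reversible binding suggests that the wait is zero, but suppression outlasts this pulse, for unknown reasons.

To find the wait, quantify late cDNA by qPCR 0, 2 and 4 hours after one medium change or several washes. Untreated and continuously treated cultures define normal and blocked synthesis. Since particle decay may reduce yield, look at when the rise begins. Count from removal only if that rise is prompt. Otherwise, try less drug or a shorter pulse and measure again.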